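When you design an uncleavable control substrate for a potyvirus NIa protease, changing only the P1 glutamine, the residue just before the cut, to alanine can leave the protein cleavable. This happens with tagged Arabidopsis EML2 expressed in Nicotiana benthamiana leaves. With its site changed from NQVVRHQS to NQVVRHAS, it is still cut when coexpressed with a turnip mosaic virus infectious clone and, less efficiently than wild type, by plum pox virus protease. The fragments are about wild-type size. Assuming such a mutant is resistant could lead you to conclude wrongly that an effect does not need cleavage.

One possible explanation is that the cut moves one residue upstream, to NQVVRH/A. The old P5 valine would then supply the preferred P4 valine, and the new alanine the small residue after the cut. Alternatively, the protease may still cut the original bond, unusual as P1 alanine would be, helped by an otherwise favorable site and overexpressed proteins. A gel cannot distinguish these, so let a cleavage test, rather than the presence of a P5 valine, decide your design.

Run wild type and the single mutant with active and inactive protease in the system you intend to use. Tag both ends, since one fragment may barely accumulate, and judge by fragments rather than by surviving full-length protein. Mutant fragments of about wild-type size that appear only with active protease mean the substitution has failed.

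In that case, the first thing to try is changing both P2 and P1 to alanine. The long EML2 isoform carrying NQVVRAAS, expressed from a pBINplus vector, shows no detectable cleavage with turnip mosaic protease or during infection. The added P2 change is a likely but not established reason, because the cleavable single mutant is a slightly shorter isoform in a different vector. Running both mutants side by side in one backbone will settle it. For EML2 itself, copy the resistant construct before varying its parts.

Don't assume that the double mutant's resistance carries over to plum pox protease, other NIa proteases or other substrates. Nor does the single change always fail. It blocks cleavage of Arabidopsis KAN1 and DUF707 by plum pox protease in vitro. It also protects DUF707 in leaves with the turnip mosaic clone, though even wild type is only weakly cut there.

If your single mutant gives no fragments beside a well-cleaved wild type under your intended conditions, keep it. If it still gives fragments of about wild-type size, add the P2 change and retest before calling it uncleavable.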